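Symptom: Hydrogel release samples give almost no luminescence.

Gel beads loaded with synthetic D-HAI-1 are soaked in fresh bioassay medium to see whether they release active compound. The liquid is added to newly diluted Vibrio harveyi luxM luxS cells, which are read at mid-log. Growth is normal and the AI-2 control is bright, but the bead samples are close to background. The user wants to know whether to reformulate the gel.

These young reporter cells are receiving HAI-1 with essentially no partner signal. Even successful release may give just 0.1% of AI-2's light, because unoccupied receptors continue suppressing luminescence.

Before reformulating, repeat with 0.1 µM AI-2 in every well. Compare liquid from loaded and empty beads, using 0.1 µM free D-HAI-1 as a standard. Roughly doubled light per optical density indicates active compound. Overnight protocols may work without this supplement because the cells accumulate CAI-1. Reports conflict, so confirm how your standard behaves at both mid-log and the following morning.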